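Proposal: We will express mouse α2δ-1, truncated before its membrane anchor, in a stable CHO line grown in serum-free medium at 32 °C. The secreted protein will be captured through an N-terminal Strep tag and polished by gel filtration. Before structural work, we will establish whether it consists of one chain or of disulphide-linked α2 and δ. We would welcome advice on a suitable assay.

Review: The customary assay, a stained gel with and without reductant, would judge the protein's composition by its position. Position reflects conformation and bound detergent too, so even a shift of the expected size needn't mean that a chain has been released.

There is a close precedent. Truncated human α2δ-1 secreted from HEK293 cells runs about 20 kDa lower after reduction, mimicking loss of δ, yet is mostly uncleaved. Since that shift is unexplained, I can only suspect that mouse protein from CHO cells will do likewise. If it does, you could begin structural work on a precursor believing it mature.

Please don't rest the assignment on a shift of any size or direction. Specify a δ-specific blot of reduced and unreduced samples, on a gel that retains small products. Uncleaved protein will keep δ signal in the reduced main band. Add intact masses of the same preparation before and after reduction, calculating beforehand what your δ would remove. Compare those masses with each other, since glycans spoil comparison with the sequence. If blot and mass disagree, repeat the reduction under denaturing conditions.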